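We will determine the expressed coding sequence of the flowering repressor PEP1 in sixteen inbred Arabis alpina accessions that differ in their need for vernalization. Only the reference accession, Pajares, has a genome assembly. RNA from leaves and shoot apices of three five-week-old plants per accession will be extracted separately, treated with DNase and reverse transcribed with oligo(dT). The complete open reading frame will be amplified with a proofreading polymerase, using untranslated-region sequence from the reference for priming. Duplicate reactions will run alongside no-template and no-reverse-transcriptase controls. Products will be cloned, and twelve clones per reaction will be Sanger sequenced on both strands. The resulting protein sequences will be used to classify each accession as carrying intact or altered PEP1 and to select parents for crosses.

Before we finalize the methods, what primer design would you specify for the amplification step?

Priming in the untranslated regions has the virtue of leaving the whole coding sequence free to be read. The proposed controls also deal with most ordinary artefacts. DNase and the reactions without reverse transcriptase address genomic DNA, while proofreading, duplicate reactions and multiple clones should separate polymerase errors from real variants. Inbreeding makes a hidden second allele unlikely, and young plants should express PEP1 provided they have not been chilled.

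My concern is with transcripts that never enter the clone library. The PEP1 locus can carry a tandem partial duplication that includes the first exon, and its arrangement cannot be assumed to be the same across accessions. Transcription may begin at either copy, with each first exon spliced to the same downstream exons. The resulting messages can differ in both their leader and the coding sequence for the DNA-binding MADS domain. Oligo(dT) would copy both into cDNA, but a forward primer matching one leader could amplify only one.

That failure would look like success. An accession with a lesion in one first exon might yield twelve concordant mutant clones while still making intact protein from the other. It would be classified as altered and chosen for crosses on a false premise. Sequencing more clones cannot recover a message the primers excluded. A simple primer mismatch that abolishes amplification is less dangerous, because the missing band would be noticed.

Separate forward primers for each reference leader would help, but with only Pajares assembled, they could still miss a rearranged or divergent start elsewhere. Moving the primer into the shared exons would capture more transcripts at the cost of leaving the first exon unread. I am confident that a single reference pair is an unsafe basis for classification, though I cannot predict how many accessions it would misassign.

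I would therefore specify accession-informed primers, with a separate forward primer for each expressed first-exon leader, each paired in its own reaction with a reverse primer in the shared 3′ untranslated region. Identify those leaders beforehand by 5′ RACE from a shared downstream exon in each accession. An accession should be treated as lacking intact PEP1 only if none of its recovered transcript types encodes it.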